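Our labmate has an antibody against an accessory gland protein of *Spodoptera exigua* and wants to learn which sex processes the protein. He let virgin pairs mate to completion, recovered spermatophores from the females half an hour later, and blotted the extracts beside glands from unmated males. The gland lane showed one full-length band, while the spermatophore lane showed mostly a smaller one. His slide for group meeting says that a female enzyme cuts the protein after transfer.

Dissecting mated females is the customary way to get spermatophores, but it exposes the protein to enzymes from both partners, so the smaller band cannot be assigned to either. An intact band in the gland does not clear the male, whose protease might act only once his secretions mix.

The missing lane is a spermatophore made away from the female. Cutting a mating short can supply it, because males of this species keep going until the structure is complete.

He should set up virgins during the dark phase, allow five minutes of coupling, and coax each pair apart. The male then stays in a clean dish until his spermatophore is finished. Pilot pairs will establish the timing, and torn or partial specimens should be discarded. He should snap-freeze after a short, fixed delay, extract with protease inhibitors, and blot alongside virgin glands, virgin female tracts and natural spermatophores of matching age.

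Cleavage can occur in external spermatophores. If his smaller band appears there, it points to a male protease, though female traces remain possible. If only natural samples show it, a female role becomes plausible. Until then, the slide should say only that the protein is cleaved.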